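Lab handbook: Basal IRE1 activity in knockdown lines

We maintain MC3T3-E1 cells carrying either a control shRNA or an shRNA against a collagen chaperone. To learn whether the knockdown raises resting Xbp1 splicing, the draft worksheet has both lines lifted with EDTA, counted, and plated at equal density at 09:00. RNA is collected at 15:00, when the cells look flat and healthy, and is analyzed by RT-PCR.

The six hours between plating and collection put these samples at the peak of the splicing that passaging itself provokes in MC3T3-E1 cells. Even the control line will not be resting, so amend the worksheet as follows.

1. Collect RNA no sooner than 24 hours after plating, when this response has normally ended. EDTA offers no protection, because the splicing accompanies attachment and spreading.
2. Plate both lines together on identical plastic, sparsely enough to remain subconfluent, and log the time and surface. Matching alone is insufficient, since a line that spreads differently could have a different early background.
3. Include wells exposed to 2 mM DTT for the final 6 hours, after recovery, to verify the assay.
4. Use primers flanking the 26-nucleotide intron and report S/(S + U) for each line, where S and U are the spliced and unspliced band intensities.
5. Check each line against its own subconfluent, 48-hour undisturbed culture, because recovery may differ in modified cells. Wait longer if the newer plate shows more splicing.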